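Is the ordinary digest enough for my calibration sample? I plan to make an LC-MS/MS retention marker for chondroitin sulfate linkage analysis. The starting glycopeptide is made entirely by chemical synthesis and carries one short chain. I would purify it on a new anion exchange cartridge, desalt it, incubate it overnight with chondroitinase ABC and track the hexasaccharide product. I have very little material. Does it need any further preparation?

The peak you plan to track forms when the lyase removes repeating disaccharides and leaves six sugars attached to the peptide. You get that product as long as trimming goes to completion.

Trimming can fall short when the starting material is enriched from conditioned medium. Anion exchange also captures nucleic acids from the culture, and these can inhibit the enzyme. With pronase-digested rat insulinoma material, the main remnants can be octasaccharides even after a night's incubation. That is why similar cell-derived samples should get a nuclease, heat inactivation and filter washes first.

Your glycopeptide comes from chemical synthesis, and the cartridge is new, so there is no source of nucleic acid. The extra treatment would cost about three hours for no gain, and your short chain could pass straight through the 10 kDa filter.

When you inspect the run, include the starting mass and the intermediate lengths as a routine check on completion, and confirm the product by MS/MS. Go ahead with the ordinary digest and use the hexasaccharide as your marker.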